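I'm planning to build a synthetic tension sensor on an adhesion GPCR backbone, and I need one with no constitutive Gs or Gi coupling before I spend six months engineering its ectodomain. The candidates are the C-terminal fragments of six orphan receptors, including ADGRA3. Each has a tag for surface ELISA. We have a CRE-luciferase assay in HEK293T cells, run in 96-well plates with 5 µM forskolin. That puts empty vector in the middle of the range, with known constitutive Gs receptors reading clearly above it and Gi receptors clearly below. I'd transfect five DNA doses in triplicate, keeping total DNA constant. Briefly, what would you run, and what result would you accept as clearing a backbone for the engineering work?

Your controls show that the assay can detect movement in either direction at 5 µM forskolin, so saturation is not a serious worry. Constant total DNA takes care of the main transfection imbalance, and five doses should reveal trends. A fragment that never reaches the surface would look falsely silent, but your ELISA covers that.

The known receptors, however, each push cAMP mainly one way, and an orphan fragment need not. If it activates both Gs and Gi, stimulation and inhibition could offset each other and leave the reading at empty vector. Titration would not reliably expose this, because both activities rise with expression. That is a risk for ADGRA3 or any of the six, and choosing the flattest curve could select for it.

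Pertussis toxin separates those cases by uncoupling Gi from receptors. A silent fragment should remain level with empty vector, whereas a balanced one should rise above it once Gs is unopposed. Simply omitting forskolin is less decisive, since Gi could still restrain Gs. The toxin may shift the baseline itself, so treated wells must be compared with treated empty vector.

CRE can also respond to other pathways, and heavy expression can depress luciferase. Those effects would mostly make you discard a usable candidate, which is tolerable with six available, so they don't justify a full coupling panel.

I would run your forskolin titration with and without overnight pertussis toxin at 100 ng/mL, on three separate days, with surface ELISA in parallel. Clear a backbone only if it shows no dose trend in either arm and its confidence intervals stay within about 20% of the matching empty vector. That result counts provided the toxin abolishes your Gi control's suppression and the fragment reaches at least the surface level your sensor will need. I would be fairly confident committing six months to such a backbone, understanding that it shows no meaningful Gs or Gi activity at those expression levels in these cells.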